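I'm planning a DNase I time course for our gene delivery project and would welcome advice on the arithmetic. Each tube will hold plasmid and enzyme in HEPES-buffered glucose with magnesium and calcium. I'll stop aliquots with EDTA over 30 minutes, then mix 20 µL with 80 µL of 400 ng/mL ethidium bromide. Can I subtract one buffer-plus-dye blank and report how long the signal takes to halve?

Yes, you can. A shared blank becomes questionable when samples contain something that changes the dye's own fluorescence and the blank lacks it. In delivery work, PEG-grafted poly(N-isopropylacrylamide) copolymers with short polylysine blocks can lower that fluorescence by about a quarter, which can call for a separate blank at each polymer concentration. Your tubes contain naked plasmid and no carrier, so there is no polymer concentration to match.

Make the blank from your stopped reaction buffer and dye, in the same volumes as the samples. For time zero, add EDTA to the plasmid before the enzyme. Give all wells the same time with the dye, read them together in replicate, and calculate:

Signal remaining (%) = 100 × (timed sample − blank)/(time-zero sample − blank).

Plot this against digestion time and interpolate to 50%. Describe the result as the half-time of the fluorescence, because nicked plasmid and sizeable fragments still bind ethidium. Go ahead with your one blank for the whole time course.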